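When does one number misrepresent everything that went into it?

Muscle cells lacking a matrix protein can carry fewer surface receptors, with more activation per accessible receptor. A whole-cell assay counts these together with internal receptors that the ligand never meets, and reports almost no change.

People watching their own hand brushed beside a rubber one can feel touch on both and own both. A wrong-sided rubber hand reduces ownership but largely spares touch, so a combined score understates the effect. In each case, an unresponsive part muffles a responsive one.

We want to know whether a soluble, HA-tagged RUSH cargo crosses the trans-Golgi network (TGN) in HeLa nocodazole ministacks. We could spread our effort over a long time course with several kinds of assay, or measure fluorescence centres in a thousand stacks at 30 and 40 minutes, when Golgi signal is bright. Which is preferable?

A fluorescence centre also pools unlike contributions, so molecules that lag conceal those that advance.

| Case | Part of interest | Masking part | False reading |
|---|---|---|---|
| Muscle | Surface receptors | Internal receptors | Normal activation |
| Hands | Ownership | Touch | Sidedness is irrelevant |
| Golgi | TGN cargo | Cis cargo | Exit before the TGN |

Take the first option. At 25–40 minutes, cis and TGN pools can average to a trans-Golgi plateau, and extra stacks cannot correct that. Other labs' results are mixed, so establish whether it happens with this cargo:

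- Chase to at least 60 minutes and look for coincidence with TGN46.
- Resolve the plateau by immunogold electron microscopy, tallying each cisterna and the TGN in more than 15 stacks.
- Include a furin site and blot for cleaved cargo in the medium. Furin resides mainly in the TGN but also beyond it, so require agreement with both kinds of microscopy.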